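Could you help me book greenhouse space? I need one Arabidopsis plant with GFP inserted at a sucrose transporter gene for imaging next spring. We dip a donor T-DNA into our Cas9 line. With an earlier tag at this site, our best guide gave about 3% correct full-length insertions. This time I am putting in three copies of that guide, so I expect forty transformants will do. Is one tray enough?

Book room for 100 transformants and keep one guide cassette. When a guide already works this well, extra cassettes, identical or different, may add no cutting and can reduce precise insertions severalfold. Junction PCR can stay just as positive, concealing the loss.

Accept only plants in which primers outside both homology arms amplify the correct full-length allele. At precise rate p, about 3/p plants give a 95% chance of at least one, hence 100.

Evidence is limited and labs disagree, so if you build the triple, check its precise yield beside the single.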